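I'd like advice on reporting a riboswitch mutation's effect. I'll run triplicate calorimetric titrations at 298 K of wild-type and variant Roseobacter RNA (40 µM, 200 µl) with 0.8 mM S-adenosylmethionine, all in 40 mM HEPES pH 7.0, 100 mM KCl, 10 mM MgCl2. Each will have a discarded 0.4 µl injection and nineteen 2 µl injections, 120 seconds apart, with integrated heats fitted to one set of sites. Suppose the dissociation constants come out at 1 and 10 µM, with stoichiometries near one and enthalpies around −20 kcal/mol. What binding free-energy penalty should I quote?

Let's start with what the one-site model assumes. It suits a well-behaved protein with one independent site, a known active concentration and equilibration between injections. RNA can misfold into inactive forms, but with 10 mM magnesium and stoichiometries near one, we have little sign of that. Our concentration-to-Kd ratios are 40 and 4, and we finish at about fourfold ligand excess, with even the variant roughly 90% saturated. Both curves should therefore define the affinity.

Next we ask whether dilution and mixing heat could distort them, since RNA is highly charged and SAM stocks can be acidic. Each injection delivers 1.6 nmol, so at −20 kcal/mol our early heats are roughly 25–30 µcal. With both solutions in the same buffer at pH 7.0, we would expect a background of roughly 1 µcal or less. That matters most in the variant's tail, and the usual fitted offset or SAM-into-buffer subtraction handles it. Even a 20% error in that Kd moves our answer by only about 0.1 kcal/mol, and a small shared background would not manufacture a tenfold difference.

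So we write ΔΔG = RT ln(Kd variant/Kd wild type) = 0.592 × ln 10 = +1.36 kcal/mol, with standard binding free energies of about −8.2 and −6.8 kcal/mol. We should quote a penalty of about 1.4 kcal/mol (5.7 kJ/mol) at 298 K in this buffer, corresponding to tenfold weaker binding, with the uncertainty propagated from the triplicates.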